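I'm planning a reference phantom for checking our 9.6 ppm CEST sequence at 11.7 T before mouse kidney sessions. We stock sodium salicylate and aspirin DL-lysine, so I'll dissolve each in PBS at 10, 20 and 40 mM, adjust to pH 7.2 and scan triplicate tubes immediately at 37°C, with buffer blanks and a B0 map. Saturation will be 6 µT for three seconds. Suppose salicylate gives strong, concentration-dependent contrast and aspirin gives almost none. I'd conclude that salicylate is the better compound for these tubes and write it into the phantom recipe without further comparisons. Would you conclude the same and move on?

The signal near 9.6 ppm comes from salicylate's phenolic proton, whose exchange with water is slowed into a useful range by hydrogen bonding to the neighbouring carboxylate. Sodium salicylate supplies that structure as soon as it dissolves. In aspirin, the phenolic oxygen carries an acetyl group, so the proton is absent. Lysine's exchangeable protons resonate much closer to water and cannot replace it. Almost no contrast from fresh aspirin solution is therefore what the chemistry predicts.

Aspirin does not stay intact, though. It hydrolyses to salicylate and acetate over hours to days in buffer, and much faster in an animal, so an immediate scan understates what an aged tube or an injected dose could produce. That would matter if you were choosing an agent to give the mice. For a reference phantom, it counts against aspirin, because the signal would drift upward as the tube aged. Even complete hydrolysis would yield only one salicylate per aspirin, matching what you can weigh out directly while adding acetate and lysine. A time course could not reasonably change the choice.

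Salicylate itself has few places to go. It is freely soluble at 40 mM, is stable near neutral pH, and has no protein to bind or enzymes to metabolise it in PBS. Its exchange rate depends on pH and temperature, which you have matched across tubes. At 11.7 T, the offset is about 4.8 kHz from water, compared with a saturation amplitude of about 255 Hz, so direct water saturation should be modest and is captured by the blanks. The B0 map covers frequency errors, and concentration dependence across triplicates makes a positional artefact implausible.

I would draw the same conclusion for these tubes. Write sodium salicylate into the recipe at the pH and temperature you tested, and move on without further comparisons.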